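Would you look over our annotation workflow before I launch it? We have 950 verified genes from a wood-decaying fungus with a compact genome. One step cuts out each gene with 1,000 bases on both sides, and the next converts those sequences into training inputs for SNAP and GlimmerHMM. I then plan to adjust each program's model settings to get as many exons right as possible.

Make flank length a separate parameter for each program, and tune it first. Your shared 1,000 bases may suit GlimmerHMM yet cost SNAP as much exon accuracy as discarding most of your training genes.

Cut identical genes with 250, 500 and 1,000 bases per side, and build all six models. On withheld tuning genes, count exons with both boundaries correct, and select each program's length by sensitivity and specificity. Save one chromosome's genes for a single final test. If time rules this out, start SNAP at 250, though that value rests on limited evidence.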